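Does a protein always end up where its targeting signal says? In isolated leaf cells incubated without light, one addressed to the chloroplast's internal membranes can be left floating inside the organelle. The missing ingredient is probably the proton gradient that illumination provides. Any transported protein can be held up like this if cargo, machinery and cell state do not suit one another.

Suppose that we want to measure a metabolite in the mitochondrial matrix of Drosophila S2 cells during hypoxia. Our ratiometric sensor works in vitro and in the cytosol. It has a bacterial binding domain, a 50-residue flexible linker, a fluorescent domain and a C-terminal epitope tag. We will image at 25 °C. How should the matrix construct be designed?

Nothing in this sensor's validation required it to cross a membrane. It could be held in the cytosol much as the leaf protein is held in the chloroplast's fluid, and we would then overlook changes specific to the matrix.

In the leaf, the variable to test is light. Here, begin with the linker. The NADPH sensor NTRC–roGFP2 works in vitro and expresses in the cytosol with either 30 or 45 Gly/Ser/Ala residues, but only the shorter form accumulates in mitochondria or chloroplasts. The mechanism is unknown, so for our sensor this is grounds for suspicion, and 30 is only a starting point.

1. Build versions with about 30, 40 and the original 50 residues, all with the same standard presequence.
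2. Postpone stronger presequences and new linker compositions.
3. Image each against a mitochondrial marker. Diffuse fluorescence suggests failed targeting, while none may mean poor expression or degradation.
4. Retest the metabolite response, since excessive shortening could hinder contact between domains.
5. Adopt a version that both localizes and responds.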